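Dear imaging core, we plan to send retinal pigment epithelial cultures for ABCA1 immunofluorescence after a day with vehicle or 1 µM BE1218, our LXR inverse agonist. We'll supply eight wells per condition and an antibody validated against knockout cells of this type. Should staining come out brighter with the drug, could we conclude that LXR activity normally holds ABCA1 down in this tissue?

Antibody specificity is what we normally query, but your knockout validation covers it. Your inference, though, reads the receptor's role backwards from a drug's advertised action. A ligand's action can differ from its billing, probably depending on the coregulators it engages, and when the assumed sign is wrong the conclusion flips too. Brighter cells might reflect ordinary LXR activation, which you would publish as a new inhibitory pathway.

The term "inverse agonist" doesn't fix direction, and neither does chemical kinship. Present, limited evidence has BE1218 partially activating the ABCA1 reporter in astrocytoma cells, while its cousins GSK2033 and SR9238 suppress it. Your epithelium needs its own test.

Please send dilution series of all three, up to 1 µM, plus vehicle and T0901317, and check transcripts and viability in parallel. If BE1218 moves with T0901317 and against its cousins, class it as an inducer here. SRC1 recruitment to LXRβ would strengthen that assignment, but base it on your cells' responses.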